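# Nuclease-dead Cas12j-8 base editors work with simple guide arrays

Inactivating the site that a CRISPR protein uses to process guides need not stop a guide array from working in cells. In transiently transfected HEK293T cells, base editors built from engineered, nuclease-dead Cas12j-8 edit three sites from one array, with only direct repeats between the targeting spacers. An array ending in a self-cleaving HDV ribozyme edits about as well as separate guides, with both cytosine and adenine editors. Efficient editing persists when that ribozyme is removed, although it isn't established whether removal costs some efficiency.

This is easy to get wrong when you design a construct for cells from the behaviour of a purified enzyme. In vitro, Cas12j-family enzymes use their RuvC active site both to cut DNA and to process an array into individual guides. These base editors have that site inactivated, so the natural conclusion is that you must insert tRNAs or ribozymes to release each guide. In this system, the array works without them. Adding them from the outset makes the construct longer and more complicated before you know of any need.

How the guides become functional is unknown. The protein may retain some processing activity in cells, or host RNases may cut the transcript. Successful editing therefore doesn't show that the dead protein processes RNA, but you can use the array either way.

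The result applies to three-spacer arrays expressed from plasmids in drug-selected HEK293T cells. Editing at each site in a population doesn't tell you how often one cell carries all three edits. Performance isn't established for longer arrays, other cell types, low-copy delivery, other Cas12j proteins or purified reactions. In those settings, separate guides remain a reasonable choice.

To build a compact multiplex editor:

- Use endCas12j-8, the nuclease-dead variant with five activity-enhancing arginine substitutions. Its base editors outperform those without the substitutions, often by severalfold or more.
- Take three spacers that already work as single guides, and place them after one U6 promoter, each preceded by a direct repeat.
- Compare the bare array with a mixture of the same three single-guide plasmids in your cells, keeping editor and total guide DNA equal. Consistently lower editing at a target base means the array is costing you efficiency there.

For three-site editing with this protein in transfected HEK293T cells, start with the bare repeat-spacer array and expect it to edit all three sites. Keep the single terminal ribozyme if you want the layout known to match separate guides.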